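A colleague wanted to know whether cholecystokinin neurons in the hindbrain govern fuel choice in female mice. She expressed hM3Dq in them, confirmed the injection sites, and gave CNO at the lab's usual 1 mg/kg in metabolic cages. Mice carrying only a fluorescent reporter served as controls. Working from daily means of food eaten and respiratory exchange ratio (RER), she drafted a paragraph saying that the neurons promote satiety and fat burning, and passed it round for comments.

The draft needs a dose titration behind it. At 1 mg/kg, CNO can drive brainstem neurons hard enough to produce a torpor-like state. A mouse in that state cools, barely eats and lives on fat, which imitates or inflates both effects she describes. Histology and reporter controls cannot exclude this, because the intended neurons cause it.

She should repeat the work as follows.

1. Allow three days of cage acclimation and three of baseline recording. Log room temperature, since housing below thermoneutrality encourages torpor.
2. Give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg CNO, taking body temperature beforehand and at 2 and 24 hours.
3. From gas exchange in ml/h, obtain RER as VCO2/VO2, energy expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h as 1.67 × (VO2 − VCO2). RER alone gives only fat's share of the fuel.
4. Plot each hour separately. Her daily means could conceal a brief slump in expenditure.
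5. Rerun the feeding test at the lowest effective dose that leaves both expenditure and temperature intact, and present higher doses separately. This step matters most.
6. At that dose, withdraw food an hour before a daytime injection and ask whether RER falls below the vehicle plateau, since eating less lowers RER anyway. Slower stomach emptying could still contribute.
7. Test conditioned taste avoidance before writing "satiety", because a warm mouse can still feel ill.

The usable dose may be near 0.03 mg/kg, but that figure rests on one cell population in males at 22 °C, so her females need their own series. If no dose separates feeding from metabolic suppression, she should report them together. Until then, her paragraph should give the dose and the reductions, and say that torpor-like suppression was not excluded.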